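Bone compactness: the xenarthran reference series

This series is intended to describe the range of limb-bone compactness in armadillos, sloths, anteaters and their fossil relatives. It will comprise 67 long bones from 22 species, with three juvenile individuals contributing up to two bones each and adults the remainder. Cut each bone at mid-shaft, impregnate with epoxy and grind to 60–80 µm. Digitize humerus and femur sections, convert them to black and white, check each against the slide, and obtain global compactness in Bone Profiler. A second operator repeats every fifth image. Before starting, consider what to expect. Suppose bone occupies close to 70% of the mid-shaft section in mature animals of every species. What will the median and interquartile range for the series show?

The median will be close to 70%, with a narrow interquartile range around it, because mature animals of every species share that value and supply nearly all the material.

Juvenile bone is still developing and may differ in compactness, so could it widen the spread? Juveniles contribute at most six of 67 bones, about 9%. Even if all six are among the measured humeri and femora, and all fall on one side, they should remain well short of the quarter needed to pull a quartile outside the adult values. They could extend the minimum or maximum, but the middle half will reflect small differences among adults and ordinary measurement error.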